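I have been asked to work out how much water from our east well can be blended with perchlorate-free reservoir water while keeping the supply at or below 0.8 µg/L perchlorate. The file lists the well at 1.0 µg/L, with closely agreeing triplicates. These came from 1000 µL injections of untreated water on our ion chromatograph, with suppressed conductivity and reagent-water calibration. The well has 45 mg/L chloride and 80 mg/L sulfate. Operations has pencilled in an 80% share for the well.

The allowable share is 0.8 divided by the well's true concentration, so everything depends on that 1.0. I doubt it. In such a large injection, everyday anions form a big peak whose tail distorts perchlorate. At this level the reading could be 30–50% low, and the triplicates would still agree.

First I need the recovery under the original conditions. I will complete the anion analysis, prepare a similar perchlorate-free water, and spike it at 0.8, 1.5 and 5 µg/L. Recovery is the spiked water's area divided by the area of an equal reagent-water standard. The loss grows as concentration falls, so the high spike alone would flatter us, as might standard additions.

Next I will divide the filed result by the recovery of the spike that reads closest to it. Supposing that is 0.65, the well holds about 1.5 µg/L and its share should be only about half. The proposed blend would deliver roughly 1.2 µg/L.

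Then I need a better measurement. I will repeat the spikes at 500 and 750 µL, since smaller injections lose less, and look for 85–115% recovery with adequate signal. There is little room to dilute. Failing that, I will use barium/silver/hydrogen cartridges, rinsed with 15 mL of water and loaded at no more than 2 mL/min, discarding the first 6 mL. The barium resin needs calcium, so I will add calcium chloride if ours is low or unknown. Blanks and low spikes must go through too, and resolution from neighbouring peaks must reach 1.3. Cleanup supports reporting down to roughly 1.5 µg/L, so anything lower needs separate validation.

Finally, I will have both the well and a trial blend confirmed by mass spectrometry. Experience elsewhere is mixed, so I will give operations no firm ratio until I have checked the effect here.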